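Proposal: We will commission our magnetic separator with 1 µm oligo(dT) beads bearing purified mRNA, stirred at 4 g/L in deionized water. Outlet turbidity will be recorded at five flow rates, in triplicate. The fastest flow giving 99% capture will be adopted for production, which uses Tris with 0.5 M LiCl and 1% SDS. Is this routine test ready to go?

Review: The proposal assumes that the travelling particle is one bead in both liquids. Wherever units can stick together, a measurement may describe the bundle and be credited to its members. Certain yeast mutants, for instance, remain joined in broth, so a cytometer reports each cluster as one unusually bright cell.

Here a bundle would act as one unusually catchable bead. You would approve too high a flow and risk losing beads and RNA in production. Clumping also lowers turbidity at constant bead mass, distorting your readout.

Contrary to what salt screening suggests, water is where these loaded beads agglomerate. At your concentration they reach around 6 µm in minutes, even when stirred hard, whereas your production buffer keeps them close to 1.1 µm.

Please rewrite the test to use that buffer. Begin each run with one minute of probe sonication at about 50 kW/m³, check by microscopy, and keep sizing the feed during separation, resonicating if the diameter rises.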